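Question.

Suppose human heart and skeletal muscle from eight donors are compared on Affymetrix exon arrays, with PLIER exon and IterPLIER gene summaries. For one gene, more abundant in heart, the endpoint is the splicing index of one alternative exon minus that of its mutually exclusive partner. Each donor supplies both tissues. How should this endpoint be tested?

Model answer. Variation between donors is the obvious concern, but pairing the tissues allows for it.

Each index relies on a reference that responds differently from the signal it corrects, which creates false effects if that reference remains in the answer. IterPLIER overstates gene changes relative to PLIER, pushing exons towards skipping in up-regulated genes and inclusion in down-regulated ones. Calling exons singly would therefore need RMA at both levels and a check against fold change.

Both indices may well be shifted here, but they contain the identical gene term. Their difference is (ΔE1 − ΔG) − (ΔE2 − ΔG), or simply ΔE1 − ΔE2. Keep the planned summaries, calculate this contrast for each donor, and test the eight values against zero with a one-sample t-test.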